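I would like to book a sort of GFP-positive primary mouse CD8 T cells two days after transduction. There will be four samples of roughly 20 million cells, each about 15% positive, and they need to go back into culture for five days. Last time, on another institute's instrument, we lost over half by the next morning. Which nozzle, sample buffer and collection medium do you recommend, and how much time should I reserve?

I'd use a 100 µm nozzle at about 20 psi and reserve four hours. Activated T cells are large and can suffer at high pressure. At 7,000 to 8,000 events per second, 80 million cells take about three hours, plus setup and purity checks. An 85 µm nozzle is a reasonable compromise if time is tight.

Bring the cells at about 15 to 20 million per mL in calcium- and magnesium-free PBS with 2% FBS, 25 mM HEPES and 1 mM EDTA. Filter just before sorting, add DAPI to exclude dead cells, and bring untransduced cells for gating. Stagger preparation so that the last sample stays in culture until needed.

Collect into serum-coated 15 mL polypropylene tubes containing 3 mL of complete RPMI with 20% FBS and HEPES. Expect around 2 million cells per sample after losses.

As each finishes, spin at 300 g for eight minutes and resuspend at 1 million per mL in warm medium with 50 µM 2-mercaptoethanol and fresh IL-2 at your usual dose. Count them yourself, as sorter counts often overestimate recovery.

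High pressure, a long wait in sheath fluid or sparse replating could each explain last time's losses. Keep an unsorted aliquot alongside: if it also dies overnight, look at the culture or transduction. Please mention the vector when booking for biosafety approval.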